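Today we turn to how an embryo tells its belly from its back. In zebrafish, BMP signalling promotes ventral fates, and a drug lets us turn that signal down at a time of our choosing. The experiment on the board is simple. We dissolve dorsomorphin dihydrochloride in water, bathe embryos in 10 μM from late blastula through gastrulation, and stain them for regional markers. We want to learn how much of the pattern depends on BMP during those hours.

Your answer depends heavily on something you do before the drug goes in, which is removing the chorion. We tend to assume that small molecules slip through that envelope. Yet with this salt, at this dose and stage, embryos left inside it are reported to respond much less. You could see a nearly normal pattern and wrongly decide that BMP hardly matters.

So, about three hours after fertilization, put all the embryos, controls included, in 0.5 mg/mL pronase. Stop when gentle swirling collapses the first chorions, and rinse three times in E3. Keep the embryos submerged on agarose, because they tear on bare plastic. Add the drug between sphere and dome, and expect moderate dorsalization, with some ventral fates remaining.

How sure are we? The observation comes from a single laboratory and was never quantified. Restricted drug access is the likely explanation, but it is untested, and you shouldn't extend it to the free base in DMSO. To check it yourself, divide a clutch into intact and dechorionated halves and give each drug or vehicle.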